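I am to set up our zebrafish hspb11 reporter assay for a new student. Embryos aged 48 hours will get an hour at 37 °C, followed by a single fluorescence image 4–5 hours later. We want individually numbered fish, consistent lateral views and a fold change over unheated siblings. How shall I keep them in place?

Bleaching would be most people's concern, but each fish is imaged only once. What bothers me is imposing stillness on something whose response I want to measure, because controlling a living system can suppress part of its behaviour. Pacing cultured heart cells makes them easier to compare, yet can mask genetic differences in electrical beat duration, probably by pre-empting their natural voltage drift.

Tricaine throughout would be my version of pacing, and would hand the student a false negative. This particular reporter appears to sense the muscle hyperactivity caused by warming, and the usual 640 µM during the heating hour wipes out induction.

So I will use small, numbered wells that leave room to twitch, with no anaesthetic until I orient the fish for imaging. The first run will include heated and unheated tricaine groups as well, with 20–30 embryos in each of the four, but our reported fold change will come from the unanaesthetised pair.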